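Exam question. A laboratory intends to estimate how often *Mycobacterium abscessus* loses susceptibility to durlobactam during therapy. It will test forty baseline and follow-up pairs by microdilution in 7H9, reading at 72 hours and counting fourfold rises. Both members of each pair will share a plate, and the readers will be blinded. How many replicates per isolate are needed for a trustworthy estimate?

Model answer. Day-to-day drift is the usual concern, but it largely cancels when each pair shares a plate.

Choosing a replicate number assumes that the assay responds to the change being counted. Replication narrows the scatter around whatever a method measures. If the method itself shrinks a large difference to below the cutoff, replication just makes the miss more consistent.

Microdilution can do this to durlobactam resistance, so the estimated frequency risks being too low, perhaps zero, while looking precise.

No number of broth replicates is enough. Laboratory strains without functional PonA1 have agar MICs over sixteen times their parent's, but broth MICs that are equal or merely doubled. The discrepancy is unexplained, and it means that a pair with unchanged broth values cannot be counted as unchanged in susceptibility.

The effort should go into agar dilution. Test all forty pairs on 7H10 with twofold steps from 1 to at least 128 mg/L, including drug-free wells and a susceptible reference. Spot 15 µL at an OD600 of 0.05 and allow five days. Count a pair when its agar MIC rises at least fourfold and does so again in an independent run.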